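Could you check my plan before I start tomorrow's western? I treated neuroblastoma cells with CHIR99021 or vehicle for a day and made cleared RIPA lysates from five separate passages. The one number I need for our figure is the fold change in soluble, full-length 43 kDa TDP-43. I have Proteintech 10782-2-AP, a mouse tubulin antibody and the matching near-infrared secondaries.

Go ahead with what you have. That polyclonal becomes a concern when you need the scarce endogenous 35 kDa fragment, which it can miss. Abcam ab57105 is the first choice for that job, although reports are mixed and you would compare both yourself. Your figure needs only the 43 kDa protein, which either antibody detects, so switching gains you nothing. Check that the TDP-43 and tubulin bands are unsaturated, subtract local background, and divide TDP-43 by tubulin. Express each treated value relative to the vehicle from the same passage.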